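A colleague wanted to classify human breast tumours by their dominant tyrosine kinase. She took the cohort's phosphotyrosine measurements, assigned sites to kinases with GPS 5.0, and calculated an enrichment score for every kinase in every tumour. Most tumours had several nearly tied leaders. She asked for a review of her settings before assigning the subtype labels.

Most people would tighten the cutoff to break the ties. However, GPS 5.0 tyrosine substrate sets overlap more at a 4% false-positive rate than at 15%, even across distant families, possibly because top scores favour the same well-studied sites. She should calculate pairwise intersection over union on known phosphosites at 15%, 9% and 4%, then choose the cutoff with adequate coverage where fewest kinases reach 0.5, grouping those that remain. She should also check for study bias by asking whether sites listed in more databases attract more kinases. Each predictor and kinase class needs its own check.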